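Can an edit succeed and still be missing when you come to collect it? Knocking out the ion-regulating kinase WNK1 in immortalized mouse macrophages tends to yield only clones with a working copy. True knockouts probably arise, then die through an inflammatory pathway during cloning. What is recovered after growth reflects survival as well as editing.

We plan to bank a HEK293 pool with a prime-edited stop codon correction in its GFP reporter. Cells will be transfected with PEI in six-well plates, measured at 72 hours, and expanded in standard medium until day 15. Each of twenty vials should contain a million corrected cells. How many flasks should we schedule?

The calculation carries an early proportion across many divisions, during which any disadvantaged group loses its share. Our corrected cells correspond to the vanishing knockouts, and expansion to cloning. However, the macrophages probably suffer from the edit itself, whereas our cells probably suffer from receiving the most reagent and DNA, so changing delivery should help.

Expect the corrected fraction to drop after 72 hours even if correction is neutral. One lost doubling would turn 20% into 11%, leaving the bank nearly half short.

1. Run a pilot, measuring every three days, and calculate flasks from the settled fraction.
2. Test the edit's fitness separately. Mix sorted, recovered positives 1:1 with negatives, and also with parental cells, and follow for twelve days.
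3. Compare PEI with low-toxicity reagents by day 15 yield.
4. If still short, integrate editor and guide by piggyBac under continuous puromycin selection. Choose the CAG promoter over CMV.
5. Should editing remain poor a week later, examine editor expression before redesigning the guide.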